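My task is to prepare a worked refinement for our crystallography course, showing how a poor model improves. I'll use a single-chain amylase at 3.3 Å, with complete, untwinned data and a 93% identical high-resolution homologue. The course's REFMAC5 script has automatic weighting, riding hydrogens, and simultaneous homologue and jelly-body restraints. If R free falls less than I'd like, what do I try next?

A stubborn R free makes everyone think of twinning, but these data are untwinned.

I should question whatever got into the script on the argument that it adds no parameters. That argument shows only that the model gains no freedom. The calculation is still different, and its result can be worse.

That points me to the hydrogens. At worse than 3 Å, REFMAC5 usually gives an R free about half a point higher with them. Nobody has pinned down why, and our version might differ. I risk showing students an unnecessarily small gain, and leaving them to think that homologue restraints achieve little.

So I'll switch to MAKE HYDROGEN NO and leave the weight on automatic. I'll also split the script in two, with 40 cycles under homologue restraints alone, followed by 20 under jelly-body restraints alone at sigma 0.01. For a poor starting model, I can hope for a total fall of two or three points.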